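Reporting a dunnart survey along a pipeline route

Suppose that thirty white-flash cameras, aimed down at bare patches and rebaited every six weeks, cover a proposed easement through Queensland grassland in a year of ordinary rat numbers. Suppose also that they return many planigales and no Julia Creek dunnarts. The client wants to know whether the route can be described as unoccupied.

Such blanks arise from empty habitat or from overlooked residents, since these cameras can confirm this dunnart roughly ten times less often than box traps. A species-specific response to the devices is the leading explanation, perhaps involving flash or bare soil, although stale bait or season might contribute.

Labs report different outcomes, so alternate both devices, equally freshly baited, on occupied ground. Calculate p as independent dunnart detections per working trap-night, ignoring planigales. Your n camera-nights had a detection chance of 1 − (1 − p)^n. If that is low, report the route as unresolved and trap it.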